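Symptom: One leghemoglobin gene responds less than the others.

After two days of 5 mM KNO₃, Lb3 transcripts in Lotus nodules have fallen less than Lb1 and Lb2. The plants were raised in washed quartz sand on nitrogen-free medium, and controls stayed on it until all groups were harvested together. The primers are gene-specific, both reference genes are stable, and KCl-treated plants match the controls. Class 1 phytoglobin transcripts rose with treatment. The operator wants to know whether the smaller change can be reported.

Diagnosis: The difference is probably real, because Lb3 is the least nitrate-sensitive of the three genes.

A weak response deserves suspicion when the control medium contains nitrate. As little as 0.5 mM can depress leghemoglobin transcripts without preventing nodulation, which compresses fold changes by a different amount for each gene. Here the controls grew without nitrogen throughout, so that explanation does not apply. The unchanged KCl group also argues against a salt effect, and the rise in phytoglobin argues against a general loss of RNA.

Action: Keep the data and finish the usual calculation. Scale each efficiency-corrected quantity by the geometric mean of the two references, then take the ratio of control to treated expression. Present Lb1, Lb2 and Lb3 individually, with the variation among biological replicates, because pooling would let plentiful Lb3 mask the stronger responses. There is no reason to regrow the plants or apply a baseline correction. State the dose and duration, and limit the conclusion to transcript abundance.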